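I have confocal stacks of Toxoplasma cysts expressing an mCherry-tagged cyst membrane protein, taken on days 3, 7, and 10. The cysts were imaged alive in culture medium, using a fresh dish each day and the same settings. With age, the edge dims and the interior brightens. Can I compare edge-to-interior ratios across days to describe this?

Yes, you can. Apparent inward movement is suspect when cysts are stained in detergent, because even dilute saponin can strip membrane proteins from mature cysts. Yours were alive in medium, so nothing was extracted and permeabilization controls are unnecessary.

At each cyst's widest plane, subtract background and divide mean edge intensity by mean interior intensity, keeping the edge band's width constant. Compare ages using independent cultures as replicates. Report a falling ratio as a shift in the tagged protein's fluorescence toward the interior.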